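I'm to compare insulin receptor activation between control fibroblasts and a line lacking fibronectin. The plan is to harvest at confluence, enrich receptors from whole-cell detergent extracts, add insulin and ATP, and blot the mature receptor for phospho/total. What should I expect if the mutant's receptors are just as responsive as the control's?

I'll be getting one ratio from several pools of molecules, and any pool that sits out the response dilutes it. That's how a rise in the contraction regulator RhoA, confined to cells about to divide, vanishes in an extract of the whole culture.

Matrix loss could cause similar trouble by changing the share of receptor on the surface, while the total stays put. But that requires a membrane keeping ligand away from the remainder. My insulin goes in after the detergent, when former surface and internal receptors are equally exposed.

Equally responsive receptors should therefore give equal ratios. I'll match receptor input, subtract the no-insulin value, and report ordinary phospho/total as the responsiveness of the extracted receptor.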